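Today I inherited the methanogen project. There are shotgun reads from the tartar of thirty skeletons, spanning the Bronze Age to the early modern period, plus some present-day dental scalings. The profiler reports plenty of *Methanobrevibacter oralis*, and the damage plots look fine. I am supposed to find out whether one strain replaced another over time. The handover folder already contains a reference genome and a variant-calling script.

Reads from a species missing from the database get credited to its nearest listed relative. So all I really know is that I have old DNA resembling *M. oralis*. If two species are involved, that script will report their differences as strain turnover.

This is how *Candidatus* Tannerella abscondita, frequent in old calculus, passes for *T. forsythia* before it supposedly gained prtH and forsylisin. I cannot assume my archaea behave likewise, but I can check.

I will assemble each sample de novo, bin the contigs, and require at least 50% completeness with less than 10% contamination. Next I will add *Methanobrevibacter* isolates and metagenomic genomes of all ages, named or otherwise, and group them at 95% average nucleotide identity. The groups must hold up as clades with universal and species-derived markers, and must not simply track bin quality.

Then I can pick a reference for each, map against them together, and call SNPs by species. Unassembled samples stay provisional. I will only claim strain replacement if it appears inside one cluster.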